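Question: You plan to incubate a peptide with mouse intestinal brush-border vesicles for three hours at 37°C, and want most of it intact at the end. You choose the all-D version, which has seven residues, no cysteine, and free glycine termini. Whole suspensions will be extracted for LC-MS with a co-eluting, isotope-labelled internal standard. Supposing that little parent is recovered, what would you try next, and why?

Model answer: Ion suppression by membrane lipids is the obvious worry, but the co-eluting standard corrects for it.

The untested premise is that a disabling change disables completely. Often some susceptibility persists, and an abundant or sensitive partner exploits it. Bacteria deprived of a precursor for their surface receptor can still leak potassium almost normally when attacked by colicin N, possibly because the little receptor left is enough.

Here the lingering susceptibility would lie at the peptide's ends, and the vesicles are rich in peptidases. Anyone who dismissed digestion would overpredict survival and might waste weeks improving the extraction.

I would test for trimming. Glycine is achiral, so an all-D synthesis leaves it unchanged, and on pig mucosa such peptides may survive only about twice as long as their L forms. Evidence across laboratories is mixed, and the factor may not transfer to mouse vesicles. I would therefore measure the L half-life, double it as a first estimate, and sample the D form repeatedly across two such intervals. I would search for products missing the first glycine, the last, or both, since the favoured product can switch. If they accumulate as parent disappears, I would shorten the incubation or try capped ends, measuring that analogue's stability afresh.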